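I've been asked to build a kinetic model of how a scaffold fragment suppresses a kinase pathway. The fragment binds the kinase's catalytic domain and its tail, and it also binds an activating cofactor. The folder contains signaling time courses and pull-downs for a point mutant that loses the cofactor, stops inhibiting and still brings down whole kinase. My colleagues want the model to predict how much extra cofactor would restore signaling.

Before I write a sequestration term, I need to know whether sequestration is happening. The mutant is my only evidence, and its control used whole kinase. The tail alone might keep that kinase on the beads even if the mutation had destroyed the catalytic-domain contact. In that case the fragment might simply obstruct the kinase, and my predicted rescue dose would be meaningless.

My first request is therefore six pull-downs: wild-type and mutant fragment, each against whole kinase, kinase without the tail and kinase without the catalytic domain. I need comparable inputs, and wild type must bind each deletion for that comparison to count. A band missing only with the mutant would expose the extra defect.

These must use the very fragment from the time courses. A substitution that is harmless in an isolated domain can behave differently in a longer protein.

Next I want each kinase-binding surface disabled in turn, with signaling measured. If the tail contact is dispensable, its survival offers me no reassurance. Continued inhibition would not prove sequestration either, since the other contact remains.

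I'll also ask for truncations scored for kinase binding, cofactor binding and inhibition. A piece that inhibits without the cofactor would argue against simple titration, though only for that piece.

Finally, does removing the suspected docking region make the kinase resistant? That needs a small deletion with measurable baseline activity and a matched control. Another pathway using the cofactor would reveal general depletion.

If both contacts survive separately and the functional checks agree, I'll model sequestration. If one disappears along with cofactor binding, either or both losses could explain the phenotype, so I'll present alternative models. Until then, I know only that the residue matters. These blots cannot supply binding constants or establish direct contact.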